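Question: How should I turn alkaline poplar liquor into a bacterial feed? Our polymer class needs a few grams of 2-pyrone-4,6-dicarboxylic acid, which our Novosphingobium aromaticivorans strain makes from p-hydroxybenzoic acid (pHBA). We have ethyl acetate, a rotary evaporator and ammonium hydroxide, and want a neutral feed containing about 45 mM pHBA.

Best answer: You'll be pulling one acid from a mixture and then neutralizing whatever you collect. Every acid that comes along takes its own share of base, so a less selective extraction gives a saltier feed.

With poplar, extracting at pH 2 and evaporating to an oil can cost four ammonium ions per pHBA, probably for that reason. Your feed would hold about 180 mM, and conversion begins to suffer above roughly 100 mM. The impurities may inhibit too, and you could lose most of your monomer.

So extract at pH 5.5, twice, with equal volumes of ethyl acetate, and confirm recovery. Back-extract into successive portions of plain water until little more pHBA emerges. Concentrate to about 75 mM, neutralize with ammonium hydroxide, and dilute into medium to 45 mM pHBA and 50 mM glucose. Check that the ammonium-to-pHBA ratio is near 1, then feed in steps that keep reactor pHBA below 20 mM.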